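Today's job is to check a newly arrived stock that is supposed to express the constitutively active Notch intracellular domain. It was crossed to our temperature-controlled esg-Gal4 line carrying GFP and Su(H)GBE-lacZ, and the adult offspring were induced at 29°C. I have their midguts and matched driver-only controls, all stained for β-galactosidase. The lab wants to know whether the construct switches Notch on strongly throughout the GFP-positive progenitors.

Most people would simply compare Su(H)GBE-lacZ staining between the groups. That fails when the question concerns the low baseline activity of stem cells, which requires E(spl)mβ-lacZ and a Notch RNAi check. Here I am looking for strong, forced activation, which Su(H)GBE-lacZ detects well, so I will use these slides. I will image both groups at identical settings and calculate, for each gut, the fraction of GFP-positive cells with bright β-galactosidase. A working construct should make most of them bright, while controls should retain a mixture of bright and dark cells.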